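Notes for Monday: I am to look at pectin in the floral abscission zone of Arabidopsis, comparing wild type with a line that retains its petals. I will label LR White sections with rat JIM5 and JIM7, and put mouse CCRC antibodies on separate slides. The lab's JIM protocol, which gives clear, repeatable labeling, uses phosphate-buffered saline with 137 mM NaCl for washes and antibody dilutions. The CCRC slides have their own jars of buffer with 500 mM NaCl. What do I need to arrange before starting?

I remember that JIM and LM antibodies bind less consistently to Arabidopsis LR White sections when the wash carries 500 mM NaCl. That would matter if I borrowed the CCRC buffer for everything. My JIM slides never enter those jars, though. They stay in ordinary saline at 137 mM, in a protocol that already works, so I have no reason to reformulate it or compare salt levels.

I will process both genotypes together, include the usual no-primary controls and match the exposures. Each antibody keeps its current buffer, and I start labeling on Monday.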